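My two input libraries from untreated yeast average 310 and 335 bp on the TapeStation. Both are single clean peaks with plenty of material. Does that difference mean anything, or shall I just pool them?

Go ahead and pool them. A 25 bp difference is ordinary variation from shearing and bead cleanup, and it is close to the sizing accuracy of the TapeStation itself. With single clean peaks and plenty of material, there is no reason to repeat the prep or size-select again.

Assuming they carry different indexes, combine them in equimolar amounts using each library's own average size. Take the concentration from Qubit or library qPCR, which are more reliable for this than the TapeStation. The molarity in nM is the concentration in ng/µl multiplied by 1,000,000, divided by 660 times the length in bp. At 10 ng/µl, yours would be about 49 and 45 nM. Dilute each to the concentration your facility requests, often 4–10 nM, in 10 mM Tris at pH 8–8.5, and mix equal volumes. Pipetting at least 2 µl at each step keeps the balance accurate.

If they share an index, put them in separate lanes or runs, as you could not separate the reads afterward. If they are biological replicates, keep their data separate too, so that each ChIP can be compared with its own input. Around 5–10 million reads each is ample for yeast, and it is handy to freeze some of each library unpooled in case you want a top-up.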